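Why might repeated blots all miss a real difference? When cells are split into soluble and chromatin fractions, the weakly bound regulator YAP1 washes off chromatin, although histone controls remain. Conditions that differ in living cells can then look alike. Replication cannot recover what every preparation loses.

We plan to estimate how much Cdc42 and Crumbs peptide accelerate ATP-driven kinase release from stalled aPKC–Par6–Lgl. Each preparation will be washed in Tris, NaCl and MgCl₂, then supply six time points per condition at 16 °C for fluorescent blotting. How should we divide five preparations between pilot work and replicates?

Every replicate here also passes through a separation that can shed its weakest member.

- Bead washing matches fractionation.
- The retained proteins match the histones.
- The kinase's ADP probably matches YAP1.

Once ADP is gone, ATP can avoid the slow exchange that is thought to be regulated. All five preparations could agree on a misleadingly small effect.

Spend the first on establishing ADP preloading, which washed complex needs to show its regulation. Incubate beads in 10 µM ADP and 10 mM MgCl₂ for increasing periods, and choose the time beyond which ATP-only release no longer declines. Load the other four that way as replicates, skip further washes, and compare rates in 100 µM ATP with and without regulators, at one fixed ADP-to-ATP ratio.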